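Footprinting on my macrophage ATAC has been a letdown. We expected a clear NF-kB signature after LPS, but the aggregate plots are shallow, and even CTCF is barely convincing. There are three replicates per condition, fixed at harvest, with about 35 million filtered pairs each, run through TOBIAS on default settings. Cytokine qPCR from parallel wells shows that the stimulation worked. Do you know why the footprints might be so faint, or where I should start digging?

My best bet is that fixation is blunting the footprints, with modest depth adding to it. CTCF normally footprints strongly, so its weakness suggests a general technical problem. NF-kB is also a poor footprinter even in good data, because it binds only briefly.

I'd work through these possibilities:

- Fixation or library quality may be limiting. Crosslinking can alter Tn5 cutting and raise background. Check TSS enrichment, FRiP and the proportion of fragments under 100 bp, then try footprinting with only those short fragments.
- Depth may be too low. If you ran replicates separately, merge them by condition to get about 105 million pairs. That helps individual sites most, as a CTCF aggregate should already show at 35 million.
- Unbound motifs may be diluting the average. Plot only motifs overlapping macrophage CTCF or LPS-induced p65 ChIP-seq peaks.
- The inputs may be wrong. ATACorrect applies the Tn5 shift itself, so give it unshifted BAMs. Use one merged peak set for both conditions and plot the corrected signal.

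The quickest way to separate these is to run a public unfixed macrophage dataset, downsampled to your depth, through the same pipeline and compare CTCF at the same ChIP-supported sites. If both look shallow, suspect the analysis. If only yours does, it's the libraries, and more sequencing is unlikely to rescue them. In that case, compare unfixed cells with 0.1% formaldehyde and your current fixation in a small pilot.

Check your timing too. Nuclear NF-kB usually peaks around 30 to 60 minutes after LPS, while cytokine transcripts can remain high for hours, so good qPCR doesn't guarantee strong occupancy at harvest.

You may well get your answer without footprints. Call differential peaks with DESeq2, test the LPS-gained peaks for NF-kB motifs against unchanged peaks, and run chromVAR across the six samples. These tolerate your depth much better. If you need direct evidence of binding, p65 ChIP or CUT&RUN is the better next experiment.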